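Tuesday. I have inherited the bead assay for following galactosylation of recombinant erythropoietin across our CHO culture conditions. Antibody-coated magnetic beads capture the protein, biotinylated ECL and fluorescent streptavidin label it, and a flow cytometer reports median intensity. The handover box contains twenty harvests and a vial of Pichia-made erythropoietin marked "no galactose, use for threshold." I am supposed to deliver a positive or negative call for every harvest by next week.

The usual approach would be to threshold on that vial, but lacking galactose does not guarantee lacking ECL binding. High-mannose yeast protein can bind ECL more strongly than a galactosylated form, which would turn real positives into negatives. Moving the sandwich onto beads offers no protection. Published experience is inconsistent and the mechanism unsettled, so I will measure the vial against buffer-only beads.

My working negative will be harvest protein treated with β1-4-galactosidase, alongside a mock digest. I will verify removal by mass spectrometry, and remember that sialic acid caps hide galactose from both enzyme and lectin. The capture antibody's glycans need oxidizing and blocking. I will also confirm equal capture with an antibody probe and titrate into the rising part of the curve.

My cutoff will be the digested replicates' mean plus three standard deviations, provided they sit near buffer. Positives must exceed it and fall after digestion. Every harvest also gets microvirin, and any that binds it needs galactosidase sensitivity or mass spectrometry before I call galactose.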